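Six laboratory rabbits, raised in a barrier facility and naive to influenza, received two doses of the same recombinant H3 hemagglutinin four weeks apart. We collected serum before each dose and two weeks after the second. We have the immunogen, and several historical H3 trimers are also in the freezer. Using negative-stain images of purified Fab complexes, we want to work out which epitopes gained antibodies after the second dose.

A Fab appears in such images when it binds antigen during incubation and stays bound until staining. If initial occupancy is p, then without rebinding the observed occupancy is about p × exp(−k_off × t), where k_off is the dissociation rate and t is the time since free Fab was removed. Maps therefore favor abundant, stable binders.

This can hide boosting when a vaccine recalls memory formed against a different strain. Those Fabs may leave the vaccine antigen quickly while staying on the older one, which justifies mapping against both.

These rabbits, however, began naive and met the same protein twice. Their priming antigen is the vaccine antigen, so the historical trimers represent no earlier exposure, and the immunogen alone suffices.

Incubate about 500 µg of each bleed's digest with 10 µg of immunogen for 16–20 hours at room temperature. Purify by size exclusion and stain promptly, holding t constant. Classify the particles, and report sites that appear or increase between the second and final bleeds. Because occupancy also depends on affinity, it is not a titer.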